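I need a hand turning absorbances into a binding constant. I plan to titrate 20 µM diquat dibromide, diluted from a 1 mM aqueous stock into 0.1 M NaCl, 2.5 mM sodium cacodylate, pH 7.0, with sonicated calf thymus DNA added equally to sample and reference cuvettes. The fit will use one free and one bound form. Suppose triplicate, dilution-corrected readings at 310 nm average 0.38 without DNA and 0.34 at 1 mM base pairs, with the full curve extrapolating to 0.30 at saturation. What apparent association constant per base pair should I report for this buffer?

Report an apparent association constant of about 1.0 × 10³ M⁻¹ per base pair, in 0.1 M NaCl and 2.5 mM cacodylate at pH 7.0, stating your measurement temperature.

At 1 mM base pairs, the bound fraction is (0.38 − 0.34)/(0.38 − 0.30) = 0.50, so bound and free diquat are each 10 µM. Free base pairs are about 0.99 mM, giving K = 10 µM/(10 µM × 0.99 mM), or roughly 1,000 M⁻¹. With only one diquat bound per hundred base pairs, neighbour exclusion barely matters.

Self-stacking would undermine the two-state fit if an appreciable share of the free diquat were dimerised. However, diquat is a small, very soluble dication whose molecules repel one another, even in this salt. At 20 µM, a generous assumed dimerisation constant of 10 M⁻¹ would put only about 0.04% in dimers. One free and one bound form is therefore an appropriate model.

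Quote the value from the full-curve fit with its uncertainty. It corresponds to a dissociation constant of about 1 mM base pairs.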